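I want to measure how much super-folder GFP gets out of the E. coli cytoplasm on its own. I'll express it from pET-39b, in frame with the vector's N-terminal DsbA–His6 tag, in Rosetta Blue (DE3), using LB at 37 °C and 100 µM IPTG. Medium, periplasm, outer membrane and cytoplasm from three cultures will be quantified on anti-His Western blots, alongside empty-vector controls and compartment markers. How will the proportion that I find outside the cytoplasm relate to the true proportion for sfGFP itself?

The first thing to establish is which protein the cells will make. In pET-39b, the DsbA tag includes its own signal peptide, because the vector is designed to deliver fusion partners to the periplasm. The product is therefore a signal peptide followed by DsbA, His6 and sfGFP. The DsbA signal directs largely co-translational export through the SRP and Sec machinery, so even rapid folding of sfGFP will not hold it in the cytoplasm, and sfGFP folds well once in the periplasm. The His tag lies downstream of the cleavage site and survives export, so the blot will count this protein.

For that effect to be negligible, signal-directed export would have to be small beside whatever sfGFP achieves unaided. The reverse is expected. T7 expression may saturate the translocon and leave some precursor inside, but a substantial share, possibly most of the soluble fusion, should still be exported. The added DsbA domain also roughly doubles the protein's size and could alter any intrinsic route across either membrane.

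Lysis and cross-contamination during fractionation could add further signal outside the cytoplasm. These are probably smaller effects, and the compartment markers will reveal them. Neither the markers nor the empty vector can correct for the signal peptide, however, because that export is real and will appear in perfectly clean fractions.

The measured proportion will most likely greatly overestimate the proportion for sfGFP itself, with the excess mainly in the periplasm, and no correction factor can recover the intended value. The construct should be remade with the entire DsbA sequence, including its signal peptide, removed, or with His-tagged sfGFP in a leaderless vector such as pET-28a. The same fractionation can then be used, comparing sfGFP release with that of a cytoplasmic marker and retaining the DsbA fusion as a positive control for export.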